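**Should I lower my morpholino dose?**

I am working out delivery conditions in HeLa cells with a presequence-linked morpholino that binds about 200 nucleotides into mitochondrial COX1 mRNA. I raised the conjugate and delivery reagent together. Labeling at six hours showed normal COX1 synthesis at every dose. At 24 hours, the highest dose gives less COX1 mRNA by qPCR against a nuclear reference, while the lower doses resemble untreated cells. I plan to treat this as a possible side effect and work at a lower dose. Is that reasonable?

**Best answer**

Calling this successful silencing would credit your morpholino with a block that it did not produce. Your plan is reasonable.

There is a case where falling COX1 mRNA should not be dismissed as a side effect. In cultured human cells, a morpholino that covers the 5′ end and blocks translation can lower the transcript rapidly and strongly without cleaving it. Impaired translation is the proposed cause, although labs get mixed results with ribosome inhibitors, so anyone using such a blocker should check the response in their own cells.

Your morpholino binds internally, and synthesis was normal at a time when a block would already be visible. Binding at that site is not expected to lower the mRNA, so ordinary troubleshooting applies.

1. Check RNA integrity, reference Ct values and controls without reverse transcriptase. A poor preparation or shifting reference can distort the result.
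2. Repeat the titration with untreated cells and delivery reagent alone at each concentration. You raised two components together, and either might be responsible.
3. Add a scrambled conjugate at matching doses to look for effects that do not depend on sequence.
4. Record cell number and viability at harvest.
5. Measure COX1 and several untargeted mitochondrial transcripts. For each, subtract the reference Ct from the target Ct to get ΔCt, subtract the untreated ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). A broad decline suggests a general mitochondrial disturbance.
6. Check mitochondrial DNA copy number, since fewer templates can mean less RNA.
7. Choose conditions that preserve viability, RNA levels and mitochondrial protein synthesis. About 2 µM conjugate is a sensible starting point for titration.

If the drop recurs only at the highest dose, exclude that condition and carry on with a lower one.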